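Viability PCR is meant to count living cells, using a dye that enters dead ones and blocks amplification of their DNA. In salt-loving Halobacterium, some dead cells escape and score as alive. Brine weakens the dye, and a protein coat probably hinders its entry.

Likewise, a reagent aimed at the inner face of a membrane transporter can seem a feeble inhibitor until detergent lets enough of it into the cell. Both methods assume that what is added outside arrives inside.

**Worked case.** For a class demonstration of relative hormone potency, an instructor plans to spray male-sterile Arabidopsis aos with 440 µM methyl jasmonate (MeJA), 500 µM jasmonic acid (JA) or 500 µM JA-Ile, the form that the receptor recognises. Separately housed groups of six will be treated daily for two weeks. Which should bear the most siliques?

When the site of action is covered, a response reflects penetration as well as potency. Here the jasmonates replace the dye, and the closed bud is the probable obstacle, so students may rank a potent compound last.

The actual order can only be learned by experiment. Expect reliable rescue with MeJA, poor rescue with JA, and almost none with JA-Ile. Siliques therefore cannot rank these compounds' intrinsic activity, and whole-flower chemistry cannot certify delivery. Present the spray as a test of the assay, adding a 0.1% Tween-20 control. Before ranking any conjugate, find a route by which JA-Ile rescues, perhaps application inside buds, which remains untested.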